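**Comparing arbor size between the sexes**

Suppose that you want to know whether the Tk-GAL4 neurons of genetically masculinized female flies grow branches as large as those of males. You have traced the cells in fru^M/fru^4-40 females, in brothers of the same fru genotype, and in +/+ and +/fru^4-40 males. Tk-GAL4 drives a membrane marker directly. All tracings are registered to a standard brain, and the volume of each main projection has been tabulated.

The usual analysis takes fru^M females to show the full effect of FruM, an assumption that fails for these neurons when the other allele is wild type. Labeling through the hypomorphic fru^FLP also complicates it. Here, however, the other allele is the fru^4-40 deficiency, over which one fru^M copy gives complete specification, and the marker leaves the locus untouched. The usual analysis therefore applies. Compare each projection's volume across the four groups, report the differences with confidence intervals, and read them as a test of whether FruM suffices for male arbor size.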